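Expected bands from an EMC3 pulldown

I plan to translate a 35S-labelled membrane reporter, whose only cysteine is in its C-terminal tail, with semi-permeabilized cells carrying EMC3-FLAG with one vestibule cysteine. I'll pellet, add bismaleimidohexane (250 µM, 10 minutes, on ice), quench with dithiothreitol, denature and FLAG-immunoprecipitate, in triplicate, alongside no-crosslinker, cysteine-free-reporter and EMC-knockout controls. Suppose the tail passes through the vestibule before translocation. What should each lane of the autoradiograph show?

Let's follow the label. Only the reporter is radioactive, and we pull on EMC3 after denaturation, so the reporter should come down only if it is covalently attached. Bismaleimidohexane makes thioether links, which survive the dithiothreitol quench.

Could we get that link through chance collisions? Both proteins share a membrane, so a little is possible. But the sulfurs must come within roughly 13 Å, one sits in a recessed vestibule, and pelleting removes most free reporter. Once the tail has translocated, its cysteine is across the membrane from that site. Random encounters would have to rival a tail actually delivered into the vestibule, which is unlikely. To argue for that precise route from the band alone, we could compare an EMC3 cysteine placed on an outward-facing surface.

Could passage be too brief to catch? We only trap tails that are at or entering the vestibule during crosslinking, so we expect a small fraction of the input. With radiolabel and FLAG enrichment, that should mean a longer exposure rather than a lost signal.

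So in the complete reaction, we expect one main band at the reporter's mass plus roughly 30 to 35 kDa for EMC3-FLAG. The no-crosslinker and cysteine-free-reporter lanes should lack it. So should the knockout lane, which has no assembled, tagged EMC to capture the tail. Those three lanes should be essentially blank, apart from any trace of free reporter sticking to the beads. If we run inputs too, all should show strong uncrosslinked reporter.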